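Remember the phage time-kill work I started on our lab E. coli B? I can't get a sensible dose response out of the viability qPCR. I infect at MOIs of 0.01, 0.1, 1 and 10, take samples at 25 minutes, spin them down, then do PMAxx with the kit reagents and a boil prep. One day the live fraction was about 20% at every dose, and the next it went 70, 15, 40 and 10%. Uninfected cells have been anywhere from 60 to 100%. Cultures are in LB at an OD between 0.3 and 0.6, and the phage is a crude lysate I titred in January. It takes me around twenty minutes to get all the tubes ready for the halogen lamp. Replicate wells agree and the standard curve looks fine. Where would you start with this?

I'd start with timing. Many E. coli B phages lyse within about 15 to 30 minutes at 37°C, so you are probably sampling mid-burst, then letting infection run for up to twenty more minutes. Each tube gets a different effective endpoint, and pelleting packs fresh phage together with uninfected cells, which can flatten the dose response.

Stagger the infections so every sample gets identical handling. Put each straight into ice-cold buffer, spin at 5,000 g for five minutes at 4°C, and resuspend in cold PBS. Give each ten minutes in the dark with 25 µM PMAxx, then fifteen minutes of light. Chilling only slows things, so keep those intervals fixed.

Next, your uninfected cells reading as low as 60% suggests handling damage or variable recovery, although that is less than one cycle. Halogen lamps heat samples, so keep tubes on ice about 20 cm away and rotate them. Leave out the enhancer if you use it, since it can let dye into stressed cells. Run duplicates from the sampling step, because agreeing wells only vouch for the qPCR.

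Your actual MOI is also uncertain. Retitre the lysate and infect at one OD, say 0.3, as your present range alone changes the dose twofold.

For the next run, use just uninfected cells and MOI 10, sampled at 0, 15, 30 and 60 minutes, plus a heat-killed control. Split the 15-minute samples, processing half immediately and leaving half on the bench for twenty minutes. A gap only in the infected pair implicates timing, while scatter in the uninfected tubes points to the lamp or prep.

When you return to the full series, expect at best about 99, 90, 37 and under 1% survival after one round, so qPCR won't separate your lowest doses. MOIs of 0.3, 1, 3 and 10 are more informative. Doomed cells also exclude dye until lysis, so if the curve stays muddy, use prompt colony counts from washed samples alongside OD readings.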